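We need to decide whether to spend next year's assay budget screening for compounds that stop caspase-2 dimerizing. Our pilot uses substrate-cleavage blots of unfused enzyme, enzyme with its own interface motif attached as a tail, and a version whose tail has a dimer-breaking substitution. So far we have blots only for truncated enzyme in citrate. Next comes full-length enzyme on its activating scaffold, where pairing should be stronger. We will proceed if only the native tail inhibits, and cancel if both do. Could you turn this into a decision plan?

Change the cancellation rule first, because both tails could inhibit completely even when the block is specific. Your substitution breaks a dimer by damaging both sides. In a tail, it confronts an intact side while tethered next to it.

The uncapped share is 1/(1 + C/K), for effective tail concentration C and untethered dissociation constant K. With illustrative values of 10 mM and 1 mM, even a feeble binder caps roughly nine molecules in ten. Nor should you count on the scaffold to eject it. Whatever strengthens binding to the partner may strengthen binding to a tail that resembles it.

1. Check on a structure that the flexible linker lets the motif reach its site in the native orientation.
2. Make a scrambled-tail construct. Preserve the composition and linker, and shift the key contact residues out of register. This is the most valuable addition, even if it must replace your point mutant.
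3. Run replicate blots of unfused, native-tail and scrambled-tail proteins at equal concentrations. Use the full-length form, scaffold and buffer on which the decision depends. The citrate blots cannot validate a control for those conditions.
4. If the native tail inhibits and the scramble matches unfused enzyme, accept the block as specific. An inhibitory point mutant then suggests leftover affinity and is no reason to cancel.
5. If the scramble inhibits, postpone the decision and test another scramble and the linker alone. Normal activity in both suggests accidental binding by the first scramble, while inhibition by both suggests fusion damage.
6. Before funding a dimerization screen, establish separately which partner uses that surface. A specific block implicates only the surface, and in caspase-9 it also binds the scaffold protein Apaf-1.

This advice rests on one protein and one scramble, without direct measurement of tail binding. Repeat step 3 whenever you change the form, activator or buffer.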